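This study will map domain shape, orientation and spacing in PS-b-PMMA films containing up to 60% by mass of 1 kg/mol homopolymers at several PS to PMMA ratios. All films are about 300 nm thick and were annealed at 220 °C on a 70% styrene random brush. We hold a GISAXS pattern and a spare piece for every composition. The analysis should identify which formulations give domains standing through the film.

Our working prediction for heavily loaded films is horizontal cylinders and mostly vertical lamellae. We will not assign orientation from neat-copolymer brush values, which predict the reverse. Short homopolymers probably accumulate at the substrate, where covering the brush with PS can compensate for excluding a little PMMA homopolymer, but not a lot.

We will first calculate total PS as (1 − h)f + hs, with h the homopolymer fraction and f and s the PS fractions of copolymer and additive. Values below about 0.46 suggest lamellae, while 0.46–0.60 will be treated as borderline. Below h = 0.2, we expect poorly ordered, randomly oriented cylinders.

We will then trace q* from low loading. A dominant in-plane peak near (√3/2)q* will be scored as horizontal cylinders, and its 15% apparent period increase will not be counted as swelling. Integer orders without a ring will be scored as vertical lamellae. Rings indicate random orientation, and missing peaks may mean horizontal lamellae behind the beamstop.

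Because the prediction rests on limited evidence, every selected formulation will require cross-sectional confirmation.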